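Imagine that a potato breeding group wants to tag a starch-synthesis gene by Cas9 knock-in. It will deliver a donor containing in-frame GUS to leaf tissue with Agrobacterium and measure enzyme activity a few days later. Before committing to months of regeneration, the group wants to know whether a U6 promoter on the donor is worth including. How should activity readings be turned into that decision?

Begin with what produces a reading. Knock-in alleles make GUS, and unintegrated donor might add some. For a donor d, estimate the nuclease-dependent part as

K(d) = activity with nuclease − activity without nuclease.

With reporter, arms, vector and delivery held constant, the benefit of a modification is

G(d) = K(d) / K(promoterless).

Now ask what d represents. It is a promoter in a particular position, so G describes that combination. The distinction has real consequences: in transient Nicotiana benthamiana leaf assays at NbPGK, U6 increases reporter signal about fourfold from the right end and gives no detectable increase from the left. Thus G(left) ≈ 1 does not imply G(right) ≈ 1.

The value of including U6 is therefore the larger of G(left) and G(right), and finding it costs one additional construct. Potato lies outside the system where the contrast is established, so assume the right end is likelier to win and measure both.

The group should build promoterless, forward left-U6 and reverse right-U6 donors, estimate K for each in three independent experiments, and regenerate with the donor giving the highest value.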